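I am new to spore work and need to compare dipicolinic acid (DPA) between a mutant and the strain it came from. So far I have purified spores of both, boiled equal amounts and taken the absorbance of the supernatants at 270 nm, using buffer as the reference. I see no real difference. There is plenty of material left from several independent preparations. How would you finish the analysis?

Use the leftover spores to learn how much of that absorbance is there without boiling. Many cell components absorb at 270 nm, and a mutant can carry enough of them to disguise an almost total lack of DPA.

From about three preparations per strain, set up two tubes apiece, each with roughly 2 × 10^7 spores in 1 ml. One spends an hour boiling and the other an hour at 37°C. Centrifuge, read both, and report the raw values with the increase. Never share a control between preparations, because their backgrounds vary.

Next, verify that the increase is DPA. Combine 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride, and measure 545 nm emission under 270 nm excitation after 15 minutes. Using standards in that buffer, multiply the boiled-minus-unboiled concentration by extract volume and divide by spore number. Prefer this figure as long as a DPA spike is recovered.

Evidence for the interference is limited to Clostridium difficile, so your mutant may well prove normal.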